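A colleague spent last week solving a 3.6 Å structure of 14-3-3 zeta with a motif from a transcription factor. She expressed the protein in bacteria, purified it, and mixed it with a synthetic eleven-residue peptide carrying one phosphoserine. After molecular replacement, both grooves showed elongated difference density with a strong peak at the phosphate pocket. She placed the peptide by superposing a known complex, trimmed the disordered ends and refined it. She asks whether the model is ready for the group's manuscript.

Her approach is appropriate. Copying a known complex becomes risky when the motif is fused to 14-3-3 and phosphorylated by a co-expressed kinase. In that arrangement, a linker serine just ahead of the motif's arginines may acquire a phosphate and enter the groove backwards. A low-resolution map can conceal the substitution, so one has to count residues from the folded domain and try both directions.

Here the ligand is a separate synthetic peptide, with its only phosphate installed at a defined position. There is no linker to supply a competing site. The phosphoserine fixes the register, and the established binding direction is the sensible starting model. Tether measurements and linker mutants have no role in this experiment.

She should finish with ordinary validation. An omit map should support the peptide backbone as well as the phosphate, since an isolated peak could be sulfate. She should inspect each groove, check geometry and clashes, and avoid describing detailed side-chain interactions that 3.6 Å data cannot support. With those checks satisfied, the model can go into the manuscript.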